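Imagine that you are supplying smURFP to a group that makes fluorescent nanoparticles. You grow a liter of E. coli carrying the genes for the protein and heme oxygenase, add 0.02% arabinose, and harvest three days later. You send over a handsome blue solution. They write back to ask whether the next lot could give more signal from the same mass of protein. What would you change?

Most people would add more arabinose. Yet roughly four chains in five are probably empty already, apparently because protein synthesis outruns the biliverdin supply. So turn the arabinose down tenfold, and expect most chains to carry pigment. Then give that protein a tenfold excess of biliverdin and repurify. You can approach two chromophores per dimer, even though you may have read that it holds one.

These proportions rest on sparse evidence, so check yours by denaturing mass spectrometry. Divide the loaded peak, 583 daltons heavier, by the sum of both peaks.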